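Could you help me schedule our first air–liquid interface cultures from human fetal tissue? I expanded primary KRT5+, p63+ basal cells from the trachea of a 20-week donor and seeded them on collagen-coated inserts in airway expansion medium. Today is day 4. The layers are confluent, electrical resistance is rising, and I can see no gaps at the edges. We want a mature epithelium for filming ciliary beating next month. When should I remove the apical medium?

You can remove it now. A longer submerged period is useful when fetal alveolar cells are grown in small-molecule medium, because their HTII-280+ type II population accumulates after confluence and ends up smaller if exposed to air early. Your cells are tracheal basal cells, and you have no type II population to build. The ciliated cells you want differentiate best at an air interface, so the usual lift at confluence is right.

1. Check each membrane across its full width today. Leave any insert with holes in expansion medium until it closes, and record baseline resistance for the others. Subtract the reading from a coated blank insert and multiply by membrane area to obtain Ω·cm².
2. Aspirate the upper chamber without touching the cells. Replace the lower medium with your airway differentiation medium, and count this as day 0 of air exposure.
3. Feed from below every two to three days. Some seepage is common at first, so remove any liquid that collects on top. Persistent flooding suggests a damaged or incomplete barrier.
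4. Once mucus appears, rinse the surface gently with warm buffered saline about once a week. You can measure resistance while liquid is present, then return the surface to air.
5. Start looking for moving cilia in the second or third week. Plan your recordings for about week four, allowing extra time because donors differ.
6. Before filming, wash off accumulated mucus and let every insert recover for the same interval. Hold the stage at 37 °C, since beat frequency depends on temperature, and record several fields per insert with a high-speed camera.
7. Fix representative inserts and stain for acetylated tubulin, MUC5AC, and ZO-1 to confirm cilia, goblet cells, and tight junctions.

Keeping these closed layers submerged for another ten days would mainly postpone ciliation.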